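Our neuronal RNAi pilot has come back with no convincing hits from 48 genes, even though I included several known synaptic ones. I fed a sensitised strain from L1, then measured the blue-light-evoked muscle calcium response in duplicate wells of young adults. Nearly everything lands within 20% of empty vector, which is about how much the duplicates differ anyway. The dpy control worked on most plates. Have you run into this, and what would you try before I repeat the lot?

This is a familiar problem with neuronal RNAi, and with the known genes negative, the pilot can't yet exclude any candidates. My best bet is weak neuronal knockdown, compounded by a forgiving readout.

1. The dpy control only demonstrates RNAi in the hypodermis. Test neurons by feeding unc-13 or snb-1 and scoring movement and aldicarb resistance, or by silencing neuronal GFP. Confirm that the sensitising alleles survived any crosses. If knockdown is poor, start feeding L4 parents and assay their progeny, keeping L1 feeding for lethal or sterile genes. A strain with neuronal SID-1 expression is the next option.

2. Peak calcium can stay normal even in severe vesicle-loading or priming mutants, probably because muscle compensates, so better knockdown alone may not help. These defects show as earlier fatigue. Stimulate for about 120 seconds, divide each ΔF trace by its own peak, and average a late window (try 90 to 120 seconds, and validate it on controls). Expect smaller effects from RNAi than from mutations. Keep scoring peak and rise time, since some defects change only amplitude, and try half-maximal light if you suspect saturation. You can check the kinetics in your existing traces today, though short recordings may miss the fatigue.

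3. Duplicates differing by 20% will hide modest effects. Use four to six wells across separate days, with matched stage, worm number and retinal, and normalise to several empty vector wells scattered across each plate.

4. Induction may be uneven, given that dpy failed on some plates. Discard those plates' data, use fresh cultures and fresh plates with 1 mM IPTG and carbenicillin, and sequence the control clones.

Before repeating, run one small experiment with empty vector, three known synaptic clones, unc-29 RNAi as a muscle control and, if available, a release mutant carrying your reporters. Compare L1 with parental feeding, and test siblings by imaging with the long stimulus and on 1 mM aldicarb. Aldicarb resistance with normal imaging implicates the readout. If the synaptic clones do nothing in either assay while unc-29 works, the problem is neuronal knockdown.

Repeat the 48 only once the positives separate reliably. If imaging still can't manage that, screen on aldicarb and image the hits, using mutants where they exist.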